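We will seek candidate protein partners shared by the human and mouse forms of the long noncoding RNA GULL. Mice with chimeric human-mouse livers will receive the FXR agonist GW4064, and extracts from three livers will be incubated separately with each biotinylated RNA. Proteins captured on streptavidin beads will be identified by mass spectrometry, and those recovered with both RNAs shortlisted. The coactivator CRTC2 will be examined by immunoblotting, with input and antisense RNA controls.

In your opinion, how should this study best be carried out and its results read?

Let's start with the bait. We're adding abundant, biotinylated RNA to an extract whose compartments have been mixed, so it can meet proteins that natural GULL never sees, and internal biotins could disturb its folding. That would matter greatly if we were claiming binding in cells. We're only nominating candidates, though, and light or end labelling, refolding and competitor tRNA should keep the problem manageable.

Next come the beads. Streptavidin captures liver's abundant biotin-containing carboxylases, and both RNAs will attract general RNA-binding proteins. These will certainly appear in the overlap, but they should also appear with antisense RNA or beads alone. We can remove most by preclearing and sending those controls through mass spectrometry too.

Then we have the extract, which contains human and mouse proteins. Shared peptides, and probably the CRTC2 antibody, won't distinguish them. That limits claims about which species' protein bound, but both baits see the same mixture, so the comparison remains fair.

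We can go ahead essentially as planned. We split each GW4064-treated liver extract among equimolar human GULL, mouse GULL, their antisense controls and bare beads, with RNase inhibitor present, and shortlist proteins enriched over controls with both RNAs across the three livers. If CRTC2 is present in the input and recovered with both sense RNAs well above antisense, we read it as a credible shared candidate partner, whether direct or within a complex. Crosslinked CRTC2 immunoprecipitation with species-specific RT-qPCR for endogenous GULL would then test the association in cells.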